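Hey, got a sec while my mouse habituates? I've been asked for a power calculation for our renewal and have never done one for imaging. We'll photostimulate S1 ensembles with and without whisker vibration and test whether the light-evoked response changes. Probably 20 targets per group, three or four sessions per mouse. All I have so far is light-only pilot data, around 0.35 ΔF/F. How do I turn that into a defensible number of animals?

Base it on the smallest change you'd care about and its variability between mice, since the mouse is your unit. Your pilot gives the scale, but you'll have to assume the variability.

For example, a 20% change is 0.07 ΔF/F. For each mouse, average the combined response minus vibration alone minus light alone. With a two-sided paired test, alpha 0.05 and 80% power, standard deviations of 0.05, 0.07 and 0.10 for that difference require about 7, 10 and 19 mice. You can reproduce this in G*Power.

In L2/3 barrel cortex, base the test on untuned and ipsilateral-preferring targets, which whisker-evoked inhibition suppresses most. Analyze strongly vibration-driven cells separately, since they tend to sum linearly and would dilute the effect.

I'd request 13, allowing ten to finish after window and expression losses, and show that range. Say you'll recheck the variance after four mice, and include interleaved vibration-only trials, because the subtraction depends on them.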